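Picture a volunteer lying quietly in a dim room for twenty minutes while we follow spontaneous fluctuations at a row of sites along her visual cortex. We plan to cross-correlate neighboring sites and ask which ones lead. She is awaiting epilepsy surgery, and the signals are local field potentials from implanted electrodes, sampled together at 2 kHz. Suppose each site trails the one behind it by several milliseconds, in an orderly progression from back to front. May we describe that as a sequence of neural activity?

Think back to when a resting lag misleads us. In fMRI, we see neurons through a vascular response that takes seconds and runs faster in some regions than in others. Stimulate a healthy adult's whole visual cortex at one moment, and you get a BOLD lag pattern similar to the one at rest. Results differ between labs, which is why people with BOLD data should check their resting lags against a synchronous task in the same participants.

Now ask what our sensors measure. They record voltage, produced directly by currents in the tissue. No vessel has to dilate and no blood has to arrive before an electrode registers a change. Whether resting BOLD lags owe more to response timing or to blood transport makes no difference here, because neither process stands between these neurons and our recording.

So yes, we proceed in the ordinary way. Cross-correlate each neighboring pair, take the shift at the peak, and plot cumulative delay against position. Report the progression as a back-to-front sequence of neural activity.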